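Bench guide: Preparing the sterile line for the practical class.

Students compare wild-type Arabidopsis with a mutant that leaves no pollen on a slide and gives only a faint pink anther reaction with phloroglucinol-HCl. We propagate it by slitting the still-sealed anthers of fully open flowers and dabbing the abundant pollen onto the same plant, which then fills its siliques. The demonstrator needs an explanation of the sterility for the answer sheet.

Give failed anther dehiscence as the answer. Faint staining is a poor guide when nobody has examined anther opening or contents, because pale anthers can open normally and shed little through pollen abortion. Our propagation routine already shows that these anthers stay sealed and hold plenty of working pollen.

1. Write that the plants are sterile because their pollen is trapped. Full siliques after manual selfing show that both pollen and pistils function.
2. Describe the faint pink as suggesting altered lignin content or composition. The reagent mainly detects coniferaldehyde residues, so it does not measure total lignin.
3. Set out fully open flowers of both genotypes. Wild-type anthers will have split by then, which makes the contrast easy to see.
4. Have students stain both for the same time and look promptly, because the colour fades.
5. Let them slit a fresh mutant anther with a needle, since the escaping pollen illustrates the answer.

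The class can go ahead without further characterisation of the line.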